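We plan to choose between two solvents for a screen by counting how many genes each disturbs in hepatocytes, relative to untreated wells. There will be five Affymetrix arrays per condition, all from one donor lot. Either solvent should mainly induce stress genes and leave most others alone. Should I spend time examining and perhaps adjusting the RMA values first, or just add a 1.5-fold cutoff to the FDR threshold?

Donor variation would be most people's first worry, but your single lot removes it. What catches my attention is that you will count small effects after equalizing samples whose real differences are lopsided. Equalizing can leave errors that depend on signal size, probably more so when increases have no decreases to balance them. Errors shared within a group create significance, while errors that differ among replicates hide it.

Stress induction is your lopsided change, so either solvent's count could mostly reflect distortion, and you might reject the gentler one. A fold cutoff would conceal many artifacts, but their small p-values would still enter the FDR adjustment and make it optimistic for the remaining genes.

Take the first route, because RMA does not always remove intensity-dependent skew. For each solvent against untreated cells, plot the mean log2 difference (M) against the average (A) with a lowess line. Plot each array against the probe sets' 25% trimmed means too.

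If you see a tilt, arch or S, select one rank-invariant set across all fifteen arrays. Starting with N non-control probe sets, rank within arrays, drop the (N − 5000)/4 whose ranks vary most, and re-rank, for four rounds in all. Fit each array's curve against the trimmed reference using only the 5,000 survivors, with span 0.25, since fitting every gene could erase real induction. Subtract the curves from all values, check that the plots are level, and then count your hits.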